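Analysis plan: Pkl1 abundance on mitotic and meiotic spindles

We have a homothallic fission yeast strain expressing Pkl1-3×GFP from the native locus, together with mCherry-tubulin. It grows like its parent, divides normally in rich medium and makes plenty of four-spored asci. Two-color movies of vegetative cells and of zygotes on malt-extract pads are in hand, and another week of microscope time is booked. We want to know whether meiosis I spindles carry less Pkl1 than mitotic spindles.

We will assume that this fusion behaves as a partial pkl1 mutant in meiosis I. We expect normal-looking assembly, then a prolonged metaphase with a short spindle, then anaphase B microtubule protrusions in most or all zygotes. Our existing controls cannot exclude this, since rich-medium mitosis can be free of protrusions and abnormal spindles often still yield four spores. Averaging GFP over whole movies would therefore include defective spindles, which makes the choice of phase our most important decision.

1. We will score protrusions, the visible sign of Pkl1 loss, directly in the tubulin channel. Pole-to-pole length misses them.
2. We will film the fusion strain and its parent with untagged Pkl1 in rich-medium mitosis, malt-extract mitosis and meiosis I. Vegetative cells on the mating pads will separate the effect of medium from that of division type.
3. Stacks will be taken every minute for three to four hours, and spindles will be followed through breakdown.
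4. Each length trace will be split into assembly, metaphase plateau and anaphase elongation. Within each phase and condition, we will compare duration, length, velocity and defect frequency between strains. Only defects above the untagged frequency will be attributed to the tag.
5. We will start with about 20 cells per group, enough for large shifts. Zero defects in n cells will be reported as an upper limit of roughly 3/n.
6. We will measure Pkl1 at the end of assembly, one minute before the plateau, provided assembly matches the control. On sum projections, we will integrate background-subtracted line scans along the spindle and divide GFP by tubulin, because meiotic spindles contain more tubulin.

Any claim about metaphase or anaphase will need confirmation with untagged strains or another tag. The report will state that intensities from a partly functional fusion may differ from native levels.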